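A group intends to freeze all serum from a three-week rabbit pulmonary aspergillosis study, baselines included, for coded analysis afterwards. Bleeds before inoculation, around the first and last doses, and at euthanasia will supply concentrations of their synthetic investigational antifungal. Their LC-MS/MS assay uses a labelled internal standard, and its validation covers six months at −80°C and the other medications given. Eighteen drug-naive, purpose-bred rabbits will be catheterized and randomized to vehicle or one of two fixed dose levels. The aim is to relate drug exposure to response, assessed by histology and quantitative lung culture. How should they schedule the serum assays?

The oldest samples will be the baselines, roughly three weeks old when the last rabbit is euthanized. Against six months of validated stability at −80°C, that leaves about five months for analysis, so storage is no reason to assay early.

Freezing everything for later analysis is a practice that grew up around fixed protocols, where no result is needed while the experiment runs. It fails when concentrations guide dosing, as they do in clinical monitoring of some antifungals. Here the rabbits are randomized to vehicle or fixed doses, and nobody will adjust treatment on a serum value. Infection might alter clearance, or exposure might drift between the first and last doses, but those are things the sampling is meant to capture, and the frozen serum will preserve them. Early results could expose an unexpectedly low concentration, but changing doses midway would compromise the comparison.

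I also wonder whether the baselines could hide something that ought to be known before inoculation. That would matter with an endogenous analyte or with previously treated animals. This compound is synthetic and investigational, and the rabbits are purpose-bred and drug-naive, so there is no plausible source of prior exposure. Interference from the other medications is covered by the validation, and the labelled internal standard should compensate for matrix changes as the animals become ill.

Delay does not threaten the response measurements either, since histology and lung culture proceed independently of the serum assay. Assaying piecemeal, meanwhile, would tie analytical day to study day and could reveal treatment assignments to the people assessing outcomes. With only eighteen animals, I would not want to add either source of bias for information that changes no decision.

They should keep their schedule, freezing all serum at −80°C as it is collected and assaying it under code after the last euthanasia, within six months of the first bleed. If the samples need several runs, each rabbit's series should stay together, with the treatment groups spread across runs. No interim or separate baseline assay is needed.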